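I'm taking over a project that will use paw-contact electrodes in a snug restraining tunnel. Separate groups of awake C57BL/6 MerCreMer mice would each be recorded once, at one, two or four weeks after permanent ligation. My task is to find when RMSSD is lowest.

I may have no trough to find. Restrained mice of this line barely change after infarction, while their 129/Sv hybrids drop around 60–80% below unoperated controls, and our tunnel is still restraint. Labs get differing results, so I'll first compare enough of our infarcted and sham animals, recording ten minutes on day 7. A clear drop means I keep them. With confirmed infarcts but no drop, I'll pilot F1 hybrids alongside shams, budgeting to lose half of those ligated, and switch if RMSSD clearly falls and survival is acceptable.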